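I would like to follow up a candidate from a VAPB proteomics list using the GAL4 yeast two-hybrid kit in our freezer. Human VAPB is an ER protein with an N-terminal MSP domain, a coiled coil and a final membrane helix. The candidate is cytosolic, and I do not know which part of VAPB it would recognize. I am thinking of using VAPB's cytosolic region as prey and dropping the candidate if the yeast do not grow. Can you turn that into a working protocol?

Make full-length VAPB your primary prey, and use the cytosolic construct as its comparison. A blank plate from the fragment alone would be poor grounds for dropping the candidate. LsNAC069, a lettuce ER protein with a C-terminal anchor, gives selective signals in standard GAL4 assays while intact. Removing its anchor region erases them, including interactions that hold up in plant cells. Whether your pair behaves that way is something the two preys will help you find out.

1. Clone VAPB through its own stop codon, with the activation domain at the N-terminus. In the same vector, make a deletion that stops immediately before the predicted helix.
2. Clone the complete candidate behind the GAL4 DNA-binding domain.
3. Pair this bait with each VAPB prey. Also test the bait with empty vector and an unrelated prey, and each VAPB prey with empty vector and an unrelated bait. Include the kit's positive control.
4. Select for both plasmids, then spot equal amounts of several transformants on histidine and adenine selection. Accept growth only where the corresponding negative controls stay clear.
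5. Blot for the bait and both preys, so that a missing protein is not mistaken for a failure to bind.
6. Compare the preys. Growth with both means that the cytosolic region is sufficient. Growth with only full-length VAPB, when the deletion is expressed, means that the signal needs the anchor region. Growth with only the deletion is still a lead to follow. If neither works, move to split-ubiquitin.
7. Check any positive in human cells by co-localization and reciprocal co-immunoprecipitation, since anchored constructs are not perfectly selective. Use N-terminal tags and include anchorless VAPB.

Order primers for both VAPB constructs today, and keep the candidate on your list until you have read that comparison.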